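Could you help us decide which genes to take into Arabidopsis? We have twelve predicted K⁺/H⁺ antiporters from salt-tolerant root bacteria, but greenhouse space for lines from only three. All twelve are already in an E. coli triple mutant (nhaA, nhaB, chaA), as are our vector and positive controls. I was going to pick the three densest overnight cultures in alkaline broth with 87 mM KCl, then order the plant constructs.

Before ordering, establish which genes rescue growth without added KCl. That supplement protects the host at pH 8.0, so inactive genes could reach your greenhouse, and tightening the selection to pH 8.5 could eliminate good ones.

Grow all twelve in unsalted tryptone and yeast extract broth, held at pH 8.0 with 100 mM HEPES–Tris. Take densities after a full 24 hours at 37 °C. Provided the vector fails and the positive control grows, choose among the growers, confirming transport in everted vesicles. Experience with this screen is sparse, so revisit failures with 87 mM KCl before discarding them.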